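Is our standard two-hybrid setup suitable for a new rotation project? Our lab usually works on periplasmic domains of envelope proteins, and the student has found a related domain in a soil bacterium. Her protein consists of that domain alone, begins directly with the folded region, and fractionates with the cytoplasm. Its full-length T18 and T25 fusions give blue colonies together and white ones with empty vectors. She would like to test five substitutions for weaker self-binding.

Yes, she should test the whole protein. With its membrane-bound relatives, anchored fusions can keep reporting an interaction after a mutation has weakened it, which is why you would move their isolated domains into the cytoplasm. Her protein naturally lives there as a free domain, so that concern does not apply and nothing needs trimming. Have her put each substitution into both fusions, spot the pairs beside wild type and empty vectors, and immunoblot any that turn pale. Reduced color with normal protein levels supports weaker self-binding.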